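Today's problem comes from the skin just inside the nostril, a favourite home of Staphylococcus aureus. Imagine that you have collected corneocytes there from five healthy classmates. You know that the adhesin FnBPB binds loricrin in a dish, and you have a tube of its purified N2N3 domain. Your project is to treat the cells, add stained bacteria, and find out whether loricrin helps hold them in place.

Before you thaw that tube, ask whether this adhesin or its relatives make bacteria stick to each other. FnBPB does, so be prepared for its own domain to inhibit little or not at all. It may settle on loricrin and then grip the FnBPB on arriving bacteria. You would get clumps, an ordinary total, and a false impression that loricrin is irrelevant. Such clumping can occur even in phosphate-buffered saline with no zinc added.

Next comes the decision that matters most. Make your main blocker a different loricrin-binding protein, the N2N3 domain of ClfB. Alongside it, run buffer, the FnBPB domain, and the ClfA domain as a related nonbinder.

Now choose your bacteria. You want a strain with FnBPB but without redundant adhesins, which would conceal inhibition. You also want its FnBPB-negative partner to show background sticking.

Share each classmate's cells among all four treatments. Give every protein at 6 µM for 40 minutes at room temperature. Wash, add the bacteria, and allow one hour at 37 °C.

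Have someone hide the labels, then count at least ten cells per condition per person. Three donors is the minimum, so your five will do. For each, multiply the treated mean by 100 and divide by the buffer mean. Also divide the number of clumped bacteria by the total.

Read those two figures together. If ClfB inhibits and ClfA doesn't, the two adhesins, ClfB and FnBPB, probably share ligands. If a count holds steady but clumps appear, bridging is plausible and loricrin remains a candidate. If it holds steady without clumps, confirm that the protein is active and try a concentration series.

Finally, keep your claims modest. Bridging is an unproven idea drawn from one adhesin. Test it by asking whether a surface coated with the domain retains FnBPB-positive bacteria but not negative ones. ClfB also binds cytokeratin 10, so its effect cannot name loricrin alone. And pilot everything again before moving to eczema skin, where more corneodesmosin is exposed.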